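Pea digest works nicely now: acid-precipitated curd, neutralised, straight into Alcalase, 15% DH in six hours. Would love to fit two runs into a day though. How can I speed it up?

I'd double the Alcalase and run at 55 to 60 °C and pH 8 to 8.5, if you aren't there already. Doubling the dose should bring you near three hours, at the cost of more enzyme protein in the product. Neutral pH is below Alcalase's best range, so raising it may save you some of that enzyme. Avoid going much above 60 °C, where activity fades during a long run.

Give the curd a head start too. Acid-precipitated protein redissolves slowly, so blend it smooth and stir at working pH and temperature for 20 to 30 minutes before dosing. Hold the pH with NaOH throughout, and prepare the second batch while the first digests.

On the first trial, record DH every half hour. If it climbs quickly and then crawls, compare a small portion preheated to 80 to 85 °C for ten minutes and cooled before dosing. Unfolding can expose more sites, though aggregation sometimes cancels the gain. If you're already at 13% halfway through, see whether that product would do, since the last few points are the slowest.

Stop at your target DH with ten minutes at 90 °C, and check that solubility or taste still matches. If the product must stay exactly as it is, a second vessel started an hour later gives you two runs with the present recipe.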